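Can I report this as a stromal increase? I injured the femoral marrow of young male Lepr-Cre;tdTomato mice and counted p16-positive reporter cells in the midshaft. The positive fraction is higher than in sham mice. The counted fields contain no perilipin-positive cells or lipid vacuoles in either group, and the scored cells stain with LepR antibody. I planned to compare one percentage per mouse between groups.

Go ahead with your comparison, keeping the mouse as the unit of analysis. Pooled reporter counts become misleading when injury fills marrow with adipocytes, because these inherit the Lepr-Cre label and can carry most of the p16 signal. In that case, fat cells and stroma need separate scores. Your fields have no perilipin-positive cells or vacuoles, so there are no adipocytes to separate, and LepR staining supports stromal identity. Report a higher frequency of p16-positive stromal cells in the midshaft, bearing in mind that one marker does not establish functional senescence.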